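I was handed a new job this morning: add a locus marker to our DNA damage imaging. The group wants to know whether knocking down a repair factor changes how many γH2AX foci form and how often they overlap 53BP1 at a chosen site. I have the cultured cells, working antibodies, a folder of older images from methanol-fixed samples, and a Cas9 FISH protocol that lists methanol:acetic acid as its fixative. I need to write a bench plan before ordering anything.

I should finish the whole immunostain on methanol-fixed cells and only then bring in the acid. If I simply started at the top of the FISH protocol, I would strip out histones and lose most of the γH2AX I am meant to count. Seeing a few dim 53BP1 spots would not prove otherwise. My instinct says acid should remove antibodies as well, but completed staining tolerates it. That also lets me skip a formaldehyde step, which would probably get in Cas9's way.

So my bench sequence starts with prechilled 100% methanol at −20°C for 5 minutes, a PBS wash and a 1% BSA block. Primaries stay on overnight at 4°C. Alexa Fluor 488 and 555 secondaries get an hour at room temperature, and I must not postpone those until after FISH. Then I mix fresh 1:1 methanol:acetic acid, use it cold for 20 minutes at −20°C, and wash in PBS three times. Nickase binding, helicase unwinding and hybridization follow at 37°C.

What can I use the old images for? They can guide cell numbers, because counts should be similar. I will try about 50 cells per condition per replicate and let the variance tell me whether I need more. They cannot serve as my control group. Processing alone can lower overlap scores and cut contrast by up to about two-thirds, which I might mistake for a knockdown effect. Controls must go through everything, and my thresholds must come from fully processed cells.

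I also need to see this work here, since the evidence is slim and not every lab gets the same outcome. For each antibody, I will use two-hour etoposide treatments at 0, 1, 10 and 100 μM, split among methanol alone, acid then stain, and stain then acid. I want the first and last curves to agree, particularly at the low end. I will check that H2B follows the DNA stain without a diffuse rim, and recount once FISH is complete.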